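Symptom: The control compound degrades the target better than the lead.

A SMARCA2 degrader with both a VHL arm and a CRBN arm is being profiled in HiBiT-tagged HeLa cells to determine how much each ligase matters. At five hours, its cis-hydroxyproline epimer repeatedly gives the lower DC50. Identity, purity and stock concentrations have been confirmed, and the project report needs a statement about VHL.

Possible cause: Changing one stereocenter can increase permeability or accumulation. The epimer retains a working CRBN arm, so higher exposure can more than repay the loss of VHL. The lead may still rely heavily on that ligase.

Main remedy: Run dose and time series of the lead itself in matched wild-type and VHL-knockout HeLa cells. Weaker or slower degradation in the knockout measures what VHL adds. Use several clones, since clonal differences can exaggerate the shift. If knockouts are unavailable, pretreat with 20 µM VH298 and verify that this blocks a VHL-only degrader.

Confirming the cause: Test both compounds in the knockout, where an epimer that still wins has an advantage unrelated to VHL. Then obtain CRBN NanoBRET IC50 values in live and lysed cells, reading before and after five hours. Similar lysed values and a smaller live-to-lysed ratio point to better epimer availability. This explanation has little published support, so it needs checking in each series.

Reporting: List VHL's contribution as unresolved until the lead has been tested with VHL removed or blocked.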